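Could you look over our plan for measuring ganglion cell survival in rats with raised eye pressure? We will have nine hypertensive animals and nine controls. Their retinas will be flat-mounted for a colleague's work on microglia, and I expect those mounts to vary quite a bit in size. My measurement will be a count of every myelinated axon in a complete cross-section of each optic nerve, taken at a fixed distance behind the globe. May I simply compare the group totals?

Yes, compare the totals. Mount size matters when you calculate cell density from retinas that include unequal amounts of the sparsely populated periphery, because those with less of it look denser. Your count comes from the entire nerve cross-section, so no retinal outline or area enters it, however your colleague's dissections turn out.

Code the sections so that the counter cannot tell the groups apart, and apply the same criteria for a surviving axon throughout. Take one total per rat, and report the difference between group means with its confidence interval.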